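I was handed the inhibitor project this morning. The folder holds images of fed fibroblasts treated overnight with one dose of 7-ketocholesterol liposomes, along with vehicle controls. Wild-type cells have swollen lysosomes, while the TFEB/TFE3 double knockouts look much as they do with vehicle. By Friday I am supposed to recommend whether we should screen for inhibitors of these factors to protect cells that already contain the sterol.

That use requires protection after entry, but did my knockouts ever receive the sterol? Such cells can accumulate less dextran and no detectable extra cholesterol from liposomes, even in full medium. Other labs' results are mixed, so I must check ours.

I'll first run a dose and time grid, wash, and quantify 7-ketocholesterol by mass spectrometry per milligram of protein, subtracting vehicle. Then I'll compare swelling at concentrations that load both lines equally. Persisting protection would support screening. If it vanishes, delivery probably explains it. If I can't match loads, I'll withhold a recommendation.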